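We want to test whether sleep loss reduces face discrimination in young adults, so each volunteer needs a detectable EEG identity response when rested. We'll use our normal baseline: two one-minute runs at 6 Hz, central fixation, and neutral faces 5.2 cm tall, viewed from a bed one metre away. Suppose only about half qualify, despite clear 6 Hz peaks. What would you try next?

Before recruiting replacements, look at how little of the visual field your stimulus covers, given how quickly it is replaced. A tiny image can drive the visual system reliably while evoking little response to what makes it unique. One possible reason is that its finer features can't be gathered in the time available.

Your faces subtend about 3°, where losing half the sample with central fixation is just what you'd expect. You would be discarding usable volunteers and keeping some whose noise happened to favour them. Their scores would tend to fall on retesting, which you might blame on the sleepless night.

Moving the cross is unlikely to be enough. At this size and duration, the identity response is so weak that only about 15% of adults are significant at all of five fixation positions. Longer recordings should help, but I'd first make the faces about 12 cm tall, just past the 6.7° at which detection levels off.

If you can afford only one position, just below the nasion is a reasonable, if tentative, choice. Expect about one volunteer in seven still to miss z > 1.64, and try them at the eyes, nose and mouth before excluding them.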